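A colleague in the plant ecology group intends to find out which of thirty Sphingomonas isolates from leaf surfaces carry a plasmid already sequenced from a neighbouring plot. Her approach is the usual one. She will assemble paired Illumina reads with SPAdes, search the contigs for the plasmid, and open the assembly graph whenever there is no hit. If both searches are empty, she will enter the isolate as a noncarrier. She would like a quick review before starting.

The searches are fine for finding carriers, but the rule for noncarriers needs changing. With E. coli Illumina data, SPAdes can leave a whole plasmid out of both contigs and graph even though the reads suffice to rebuild it. Whether Sphingomonas behaves the same way is unsettled, so she should allow for the loss without borrowing the E. coli rates. Opening the graph gives no independent confirmation, since the contigs are made from it.

The most important change is to mark empty searches as unresolved and take those isolates back to their reads.

1. Remove adapters and quality-trim at Phred 20.
2. Run plasmidSPAdes on the paired reads with default settings. In E. coli, this restores about half of the plasmids the ordinary assembly omits.
3. Use QUAST to align each bin, a group of contigs predicted to form one plasmid, to the known sequence.
4. Divide aligned length by plasmid length for recall, and by bin length for precision. Precision is needed because bins often take in chromosomal sequence.
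5. Calculate F1 = 2 × precision × recall / (precision + recall), and accept a reconstruction at 0.95 or higher.
6. Where no bin passes, the result is inconclusive, so map the isolate's reads to the plasmid. Nearly complete coverage, including regions specific to it, means it is likely present.

She should keep all hits from her original search, because plasmidSPAdes misses some plasmids that the ordinary assembly retains. Her wording also needs to reflect that a plasmid lost in culture or DNA preparation never reaches the sequencer.

I would approve the plan with these steps added and "noncarrier" replaced by "not detected in the reads", entered only for isolates with good chromosomal depth and no coverage of the plasmid-specific regions.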